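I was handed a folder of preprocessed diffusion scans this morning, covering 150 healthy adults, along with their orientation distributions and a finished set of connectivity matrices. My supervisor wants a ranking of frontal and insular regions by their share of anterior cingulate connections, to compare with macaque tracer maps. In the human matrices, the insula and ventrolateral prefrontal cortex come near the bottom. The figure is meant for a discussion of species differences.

I can't call that a species difference yet. Both low-ranking targets require streamlines to travel sideways through the cingulum, forceps minor and anterior thalamic radiation. Those bundles can capture them, and normalizing the finished matrices won't bring back paths that were never traced.

I'll look at the orientations in that deep frontal white matter. If they run mostly front to back, I need to change the tracker's input. I'll align everyone's voxels and orientations, sample a few hundred common directions, and calculate the standard deviation across people at each voxel and direction. Then I'll divide each native-space amplitude by its matching deviation, only within the crossing and away from the gray–white boundary. That should let faint, dependable directions compete when I retrack with the same settings.

What would convince me? I want selective insular and ventrolateral gains along plausible routes, since a rise everywhere would suggest I had only flattened the distributions. The method is lightly validated, and untested with multi-tissue deconvolution, so my supervisor gets both rankings.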